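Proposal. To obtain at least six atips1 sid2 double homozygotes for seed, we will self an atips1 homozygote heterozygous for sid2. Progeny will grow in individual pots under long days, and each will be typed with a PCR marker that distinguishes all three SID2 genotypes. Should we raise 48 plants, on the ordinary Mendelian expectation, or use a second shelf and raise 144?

Review. A family segregating for a suppressor raises the question of how its heterozygotes will look. Even a normally recessive allele can suppress in one copy, probably because a slightly weakened signal misses a threshold. In atips1, sid2 heterozygotes do stay clean, so three quarters of this family should lack lesions.

That misleads anyone who sizes a family by its lesioned fraction or reads genotype from clean leaves. You are doing neither, because the marker identifies your plants. Dominance changes the appearance of heterozygotes, but one quarter of the progeny are still expected to be double homozygotes.

Raise 48. You can expect twelve of the desired plants, with about 97.5% confidence of at least six. Allow for germination as usual, and collect seed from those that type as homozygous.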